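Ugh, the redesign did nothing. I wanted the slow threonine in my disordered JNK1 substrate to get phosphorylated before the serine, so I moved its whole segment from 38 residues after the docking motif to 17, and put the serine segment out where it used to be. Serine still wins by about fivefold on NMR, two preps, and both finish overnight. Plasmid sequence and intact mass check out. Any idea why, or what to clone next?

My best bet is that the preference is built into the segments, so it moved with them. JNK1 tends to phosphorylate serine faster than threonine, and the flanks can reinforce or outweigh that. Distance matters little from roughly 13 to 43 residues after the docking motif, where a flexible chain is within easy reach. This may not hold for every substrate, so check it as below. With two preps agreeing, the right mass and both sites finishing, I wouldn't suspect the protein or enzyme.

I'd next clone a swap of just the two acceptor residues in your original construct, putting serine at the site you want first. If the preference follows the serine, residue identity is responsible. If the same segment still wins, it is the flanking sequence, so give both sites matching flanks. In parallel, make a construct that keeps each acceptor but exchanges about four residues on either side, which is the one to try if the early site must stay a threonine. Look especially at the minus two position, where MAP kinases often favour proline, and keep the proline at plus one in both sites.

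The other possibility is that docking contributes little under your conditions. Test this without cloning by adding a competing JIP1 docking peptide in severalfold excess over substrate. A marked slowdown means docking is working. If little changes, check that the motif is complete and consider a stronger one, such as that of JIP1. NMR concentrations can also mask the benefit of docking, so try a few micromolar substrate with a site-specific readout such as LC-MS of a digest.

Before ordering anything, compare each site's absolute rate between your two existing constructs at matched enzyme and substrate concentrations. If neither changed much, distance really is unimportant here. If the threonine slowed markedly, 17 may be too close in your substrate, and I'd try about 25.

If the swaps fall short, give the threonine the better flanks and weaken the serine by removing any minus two proline or moving it N-terminal to the docking motif. Upstream sites tend to be very slow, probably because the chain must double back, so check that it still finishes. Replacing its plus one proline is the last resort, as that may nearly abolish phosphorylation.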